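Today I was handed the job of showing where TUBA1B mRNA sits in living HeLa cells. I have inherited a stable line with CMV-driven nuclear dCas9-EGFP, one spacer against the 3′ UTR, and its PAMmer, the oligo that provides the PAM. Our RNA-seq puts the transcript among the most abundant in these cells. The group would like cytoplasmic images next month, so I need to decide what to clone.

Ordinarily I would drop the spacer into a single U6 vector, but that could leave most of this line's dCas9 empty and give me no visible labeling. Abundant target cannot help protein that has no guide, and I cannot count on an improved scaffold to close the gap.

So I will assemble six complete cassettes in one backbone, repeating promoter, spacer, scaffold and terminator each time, and add mCherry to identify transfected cells. Six is not an established optimum, so I will keep one-copy and three-copy versions alongside it.

I also want less protein, because the surplus spills into the cytoplasm as haze. If I can get a Tet-On line, I will start near 1 µg/mL doxycycline, 12 hours before transfection, and adjust from there.

A day after adding plasmid and PAMmer, I will measure background-corrected cytoplasm over nucleus in about 100 red cells per condition. That should climb with copy number and beat equivalent non-targeting constructs. Persistently bright nucleoli would send me back to guide supply first. I will still need smFISH to establish specificity.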